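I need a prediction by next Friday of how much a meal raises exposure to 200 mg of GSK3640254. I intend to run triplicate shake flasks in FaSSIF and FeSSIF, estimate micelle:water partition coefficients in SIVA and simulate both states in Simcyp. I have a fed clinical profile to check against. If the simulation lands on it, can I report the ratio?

A ratio produced that quickly would understate the meal's effect, because its denominator, fasted exposure, would be too high. Your check would not warn you, since fed predictions come out much the same with good or poor fasted predictions. Both your media lack oleic acid and cholesterol, and oleic acid takes away about half of this drug's fasted solubility. Spend the week like this instead.

1. For the fasted flasks, combine 3 mM taurocholate, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol at pH 6.5.
2. For the fed flasks, raise these to 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL, at about pH 5.
3. Shake with excess drug at 37 °C and assay at 24 hours.
4. Estimate a single pair of neutral and ionized coefficients from those two solubilities, with no standard-media values mixed in.
5. See how the fitted fasted solubility compares with your measured one, then simulate both states.

The repair is incomplete, as the model still won't follow fed solubility across pH. It does predict fasted exposure better, so report this ratio on Friday.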